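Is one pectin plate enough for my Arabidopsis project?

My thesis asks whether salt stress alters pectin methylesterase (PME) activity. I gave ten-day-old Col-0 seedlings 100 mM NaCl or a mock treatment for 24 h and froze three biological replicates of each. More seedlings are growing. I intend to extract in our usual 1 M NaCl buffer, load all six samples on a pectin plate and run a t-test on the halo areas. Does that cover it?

**Best answer:** You could wrongly conclude that salt does nothing. It appears to stimulate PME that is already present, and extraction replaces the enzyme's ionic surroundings, so your six halos may look alike. Your buffer also adds NaCl to the controls. The crucial change is to vary salt in the gel itself.

1. Extract with 500 mM KCl. Keep loaded buffer volumes equal, as potassium can influence PME too.
2. Make gels with 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄, pH 7.0. Add water, 100 mM NaCl or 100 mM NaNO₃, which tests whether chloride is required. Also prepare 50 µM epigallocatechin gallate (EGCG) and 5 mM CaCl₂ gels, each with and without NaCl. Both additives should lower activity.
3. Load every extract on every gel type at 5 µg protein per well, alongside boiled extract to reveal staining artifacts. Leave overnight at 37°C, stain with ruthenium red and compare areas within each extract.
4. Compare mock and treated samples on the water gels. This gives extractable activity only.
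5. Examine the walls, including those of seedlings given salt plus EGCG or calcium. Boil 2–3 mg alcohol-insoluble residue twice for an hour in 250 µL water, pool the supernatants and spot 5 µg total sugar on nitrocellulose. Include control aliquots de-esterified with Na₂CO₃ at pH 11. Probe with 2F4, supported by LM18 or JIM5. LM19 and LM20 alone could miss the change.

Activation is supported if salt gels give bigger halos, extractable activity is unchanged, and salt causes wall de-esterification that the co-treatments reduce. Activation in the plant is still inferred, and you won't have identified a tissue or isoform, or shown sodium specificity. The base gel already holds about 100 mM sodium, so measure your effect size with a dose series.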